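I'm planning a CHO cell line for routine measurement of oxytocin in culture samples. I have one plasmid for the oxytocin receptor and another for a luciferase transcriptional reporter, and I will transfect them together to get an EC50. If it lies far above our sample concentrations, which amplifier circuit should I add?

Hold off on amplification. For AT1R angiotensin II sensors in HEK-293T cells, transient co-transfection gives an EC50 over a hundredfold higher than a selected, receptor-integrated pool does. That gap isn't established for your receptor and cells, so check it directly.

Integrate the oxytocin receptor and select a pool. Run full dose-response curves on that pool and on co-transfected cells side by side, matching the transient reporter, total DNA, medium and timing. See whether the EC50s differ beyond run-to-run variation. Then make your amplifier decision from the pool's response at your sample concentrations.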